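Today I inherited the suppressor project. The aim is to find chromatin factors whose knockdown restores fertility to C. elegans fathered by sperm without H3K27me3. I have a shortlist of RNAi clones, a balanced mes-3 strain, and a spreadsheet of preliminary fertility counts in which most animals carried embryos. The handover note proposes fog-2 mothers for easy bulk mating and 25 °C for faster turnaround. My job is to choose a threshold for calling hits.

Ordinarily I would set a cutoff against empty vector and start screening, but an already fertile baseline leaves almost nothing to suppress. The phenotype reportedly depends on mothers being mes-3/+ and fem-2(ts) together. I cannot treat fog-2 as equivalent or count on heat to help.

First I need mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained at 15 °C. I will put L4 grandmothers at 24 °C and take their fluorescent daughters, checking for absence of selfing. Nonfluorescent stock males will provide unmarked sperm, with fluorescent brothers as controls. Fathers, crosses and progeny all stay at 15 °C.

Across three independent runs on empty vector, I want low control sterility, with unmarked sperm sterilizing nearly all homozygotes and around three quarters of heterozygotes. Since one zygotic copy helps so little, a fertile baseline points first to mothers or temperature. Only then will I set thresholds, one per genotype.

The background requirement is sparsely documented, so each shortcut can get its own test against this baseline. Any hits will be suppressors under these stated conditions.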